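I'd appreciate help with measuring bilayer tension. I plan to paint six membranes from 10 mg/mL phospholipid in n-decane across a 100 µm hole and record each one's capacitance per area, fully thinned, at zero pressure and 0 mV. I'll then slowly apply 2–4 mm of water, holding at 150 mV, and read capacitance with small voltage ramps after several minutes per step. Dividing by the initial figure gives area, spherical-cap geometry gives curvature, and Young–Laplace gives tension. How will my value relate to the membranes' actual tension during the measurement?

I'll start with how much area the pressure should add. Two to four millimetres of water is about 20–40 Pa. Taking a rough bilayer tension of 3 mN/m, the radius of curvature, 2γ/P, is about 300–150 µm. Over a hole of radius 50 µm, that adds only about 0.7–3% to the area. Any other capacitance change must therefore be well under a percent or so to be harmless.

That makes me worry about calibrating at 0 mV and measuring at 150 mV. A painted decane bilayer holds a lot of solvent, and the field squeezes it out into lenses and the annulus. The membrane thins, and several minutes gives it ample time to do so. I would roughly expect capacitance per area to rise by 5–15%, which exceeds the bulging signal. Small ramps about the holding voltage still measure this thinned membrane.

Voltage also draws the bilayer boundary outward into the annulus, adding flat area that the calculation would count as curvature. That pushes the error in the same direction. The real electrical reduction in tension, about half the specific capacitance times voltage squared, is only around 0.05 mN/m, so it cannot account for much.

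To size the effect, I'll take 3 mN/m at 30 Pa, where the true radius is 200 µm and the extra area is 1.6%. Adding 10% from thinning makes the apparent excess nearly 12%, giving a radius near 80 µm and a tension near 1.2 mN/m.

So I expect your value to underestimate the actual tension, roughly two- to threefold and worst at the lowest pressure, which may also make tension seem to rise with pressure. All six membranes would share the bias. I would take the zero-pressure baseline after equilibration at 150 mV, or work at 0 mV throughout, and track the bilayer boundary optically. Imaging the bulge directly would avoid the capacitance assumption altogether.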